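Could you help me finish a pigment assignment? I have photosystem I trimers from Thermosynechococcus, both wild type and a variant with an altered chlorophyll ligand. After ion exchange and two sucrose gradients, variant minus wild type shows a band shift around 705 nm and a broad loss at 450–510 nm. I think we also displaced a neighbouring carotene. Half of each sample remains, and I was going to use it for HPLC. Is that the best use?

Put both remaining samples through one more gentle sucrose gradient first, and see whether the loss survives. Your wild type may simply have retained more loosely attached carotenoid. HPLC would count that along with the integral carotenes and appear to confirm your idea.

Save spectra of the present material, taken against matched blanks at an absorbance near 0.8 at 680 nm. Add an equal volume of 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside to the rest. Load 10–30% gradients made in that buffer and spin them together in a swinging-bucket rotor at 240,000 × g for 12 hours. Recover the trimers and measure as before.

Scale each baseline-corrected spectrum as S(λ) = N × A(λ)/Q, where Q is the 550–750 nm area and N is chlorophylls per monomer, equal for a pure shift. Overlay the differences from both stages.

If the loss disappears while the 705 nm feature holds, drop the carotene claim. If it shrinks, run another gradient. If it stays constant and exceeds the scatter among wild-type preparations, do your HPLC on the repurified material.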